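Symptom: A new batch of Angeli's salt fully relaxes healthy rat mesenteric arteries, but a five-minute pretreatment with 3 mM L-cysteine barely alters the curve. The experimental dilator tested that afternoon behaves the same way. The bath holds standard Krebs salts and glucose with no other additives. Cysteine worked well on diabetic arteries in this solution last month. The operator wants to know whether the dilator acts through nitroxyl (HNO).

Action: Record the result as inconclusive and repeat with about 26 µM EDTA throughout. Without a chelator, cysteine can miss genuine HNO donors in healthy arteries, even at millimolar strength and minutes after addition. Success in diabetic vessels does not validate healthy ones.

Retest both agents with and without cysteine in each group. Evidence for EDTA covers only one donor and vessel type, so confirm that Angeli's salt is now inhibited. Count either a rightward shift or a reduced maximum. If the dilator is also inhibited, HNO is supported but unproven. Otherwise, extracellular HNO is unlikely.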